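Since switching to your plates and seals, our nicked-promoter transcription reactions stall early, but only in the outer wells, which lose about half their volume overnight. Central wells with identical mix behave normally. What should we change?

The outer wells are evaporating, which concentrates salts enough to stall transcription, so start with the seal. Use a heat seal compatible with the plate, or an optical adhesive film rated for your incubation temperature. Apply it to dry rims and press firmly with a roller, especially around the edges. Losing half the volume suggests a leak, so check for lifting corners or a warped plate.

For the next run, fill the perimeter wells with water and keep reactions inside them. If you need every well, overlay with mineral oil, provided your readout allows it.

To check the fix, incubate a sealed plate of dyed water overnight and compare edge and center volumes. If the edges still drop, return to your previous plates and seals and send us the lot numbers.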